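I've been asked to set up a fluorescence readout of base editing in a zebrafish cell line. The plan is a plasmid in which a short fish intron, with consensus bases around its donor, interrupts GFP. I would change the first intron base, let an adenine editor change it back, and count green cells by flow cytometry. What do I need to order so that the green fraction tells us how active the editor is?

I shouldn't count on that construct starting dark. With a mouse Vim intron and consensus flanks, plasmids in HEK293T and N2a cells glow after any single substitution at the two donor bases. That isn't established for my fish intron, but I'll plan for it.

I need both bases changed, arranged so that one edit leaves a single mutant that still fluoresces. I'll order several such candidates plus their expected edited products, transfect each without editor, and keep a pair whose starting form sits at background and whose product is bright.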